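A researcher who finds no clots in a rat's brain a day after injecting them would naturally assume that the injection failed. Yet small fibrin clots can arrive, block vessels and be removed within that day. How they are removed is undetermined.

A toxicologist might equally trust normal heart injury markers in a sick mouse. Those markers can peak while the animal still looks well, probably falling because leakage wanes and they clear quickly. Both negatives describe only the moment sampled.

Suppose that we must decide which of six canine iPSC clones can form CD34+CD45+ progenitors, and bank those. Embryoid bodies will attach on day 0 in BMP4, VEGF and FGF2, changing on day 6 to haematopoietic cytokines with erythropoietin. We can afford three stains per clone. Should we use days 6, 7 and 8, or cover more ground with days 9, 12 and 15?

We are asking whether something ever happens. If its product doesn't last, even several late samples can all be negative. The cases share this logic, though no common mechanism is implied.

| Role | Rat | Mouse | Clones |
|---|---|---|---|
| Passing signal | Clots | Markers | Progenitors |
| Late look | Next day | During illness | Days 9–15 |
| False verdict | Failed delivery | Unharmed heart | Incapable clone |

The wider schedule could therefore make us reject good clones.

Take days 6, 7 and 8. Under this protocol, dog double-positive cells are most evident on days 6–7, when the cytokines have barely been added, and can disappear by day 9 while floating cells keep increasing. Stain pooled floating and adherent cells. Because the timing is unexplained and may vary between lines, repeat any negative clone daily over days 5–9 before rejecting it.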